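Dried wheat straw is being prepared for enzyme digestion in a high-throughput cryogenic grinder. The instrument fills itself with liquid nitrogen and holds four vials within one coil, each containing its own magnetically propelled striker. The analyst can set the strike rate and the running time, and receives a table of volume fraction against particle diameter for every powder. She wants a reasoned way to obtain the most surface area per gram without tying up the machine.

Begin with the quantity to optimize. A sphere of diameter d has surface area per volume 6/d. A powder with volume fractions vᵢ at diameters dᵢ therefore has 6Σ(vᵢ/dᵢ), which is greatest when D[3,2] = 1/Σ(vᵢ/dᵢ) is least. For fibrous straw, this is an approximate but useful ranking.

Next consider what produces that surface. At rate f for time t, the number of strikes is proportional to ft. If all strikes were alike, the highest f would always win, and time could substitute for rate.

However, the field pushes in one direction for only about 1/(2f), taking f as full back-and-forth cycles per second. If the striker needs time τ to cross the vial, its travel is cut short once f exceeds roughly 1/(2τ). Below that rate, speeding up adds useful strikes. Above it, strikes weaken, and repeating them may accomplish little. Size would then trace a U against rate, with a floor at high rates that extra time cannot remove. This model has not been verified, but the possible penalty is around twofold in diameter, or half the surface area.

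Because τ is unknown, the minimum must be located by measurement.

1. Fix the straw mass and the number of occupied positions. Use a 5-minute precool and four 3-minute cycles with 1-minute cooling pauses.
2. Run fresh straw at 10, 8, 12 and 15 per second, refining in small increments around the best.
3. Select the smallest D[3,2], making sure that the 90th-percentile diameter is also acceptable.
4. Only now vary t, using four cycles of 1 to 5 minutes each, and stop where the gains level off. Excess milling may clump the fines.
5. Repeat the selected and adjacent rates in independent runs.

The empirical basis is narrow, so redo the search for each new material, load or vial. The argument does not cover ball or rotor mills.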